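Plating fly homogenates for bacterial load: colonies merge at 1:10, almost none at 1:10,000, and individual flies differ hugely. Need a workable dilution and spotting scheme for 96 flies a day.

Use an eight-step fivefold series for every fly, from neat to about 1:78,000. Most of your flies are probably countable at 1:100 to 1:1,000, but large differences between individuals are normal, so no single dilution will work.

Bead-homogenise each fly in 200 µl of PBS in a sealed deep-well plate, and keep it on ice. With a multichannel, pass 25 µl into 100 µl at each step, mixing and changing tips. Spot 5 µl of each dilution onto rectangular LB plates, twelve flies by eight dilutions, which makes eight plates a day. Dry the agar for about 30 minutes beforehand so that the spots don't run, and work in batches of 24 so that the bacteria don't sit for long.

Count while the colonies are still tiny, using a cooler overnight incubation if they tend to merge, and photograph the plates. Take the least diluted spot with distinct colonies, ideally 5 to 30. CFU per fly is the count times 40 times the dilution factor, covering 40 to nearly 100 million. Analyse log counts and record blanks as below detection.

After the first day, drop any dilutions that you never use. If you need more precise counts, spot 10 µl and tilt the plate to make streaks, or for nearly cleared infections, spread 100 µl of neat homogenate.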